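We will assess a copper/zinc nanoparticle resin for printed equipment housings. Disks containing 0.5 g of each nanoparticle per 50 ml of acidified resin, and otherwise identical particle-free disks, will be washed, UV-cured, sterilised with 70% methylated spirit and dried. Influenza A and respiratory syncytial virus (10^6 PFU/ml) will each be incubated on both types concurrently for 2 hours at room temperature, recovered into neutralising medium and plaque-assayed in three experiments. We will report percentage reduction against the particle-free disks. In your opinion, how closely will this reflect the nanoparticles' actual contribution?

Copper and zinc particles inactivate enveloped viruses at the wet surface of the resin. Exposed particles release ions, and copper also promotes oxidative damage to the envelope and viral proteins. Particles buried in the polymer contribute little. Meanwhile, virus loses infectivity on any surface through drying, adsorption and time at room temperature, so the particles' contribution is the additional loss above that background.

Your comparison should reflect that contribution closely. The feature I would think hardest about is the acidified resin, since both viruses are sensitive to low pH, and residual acid or methylated spirit could inactivate them without help from the metals. However, washing and drying should remove most accessible residue, and both disk types have the same base formulation, preparation and concurrent exposure. Background loss therefore appears in the denominator and is not credited to the particles. If the plain resin left half the virus infectious and the particle resin left 5%, you would correctly report a 90% reduction.

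That shared loss would spoil the measurement if it left almost nothing to count on the control disks. As a rough illustration, a 50 µl inoculum contains 50,000 PFU, so even a tenfold background loss leaves thousands against which to measure a reduction. Your control titres will show directly how much range you have. Recovery into neutralising medium also limits further metal action after the two hours have ended.

I would run the study as designed. Calculate the reduction as 100 × (1 − particle-disk titre/control-disk titre) for each virus in each experiment, and report the corresponding log reductions and their spread. Express any sample without plaques as a reduction beyond the detection limit. The result will be a fair estimate of what adding copper and zinc together, at 1% w/v each, contributes to this resin over two hours.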